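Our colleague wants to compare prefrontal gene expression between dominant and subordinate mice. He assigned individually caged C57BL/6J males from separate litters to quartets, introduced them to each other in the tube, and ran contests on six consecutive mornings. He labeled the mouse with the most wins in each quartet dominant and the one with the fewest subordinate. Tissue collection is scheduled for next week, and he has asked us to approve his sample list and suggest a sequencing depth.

Postpone the collection, because no sequencing depth can repair unreliable labels. These males have met only in the tube, where strangers should not be expected to settle within a week. The contests are probably too brief to establish dominance. Since even random wins put someone on top, he could find no expression difference simply because his categories mean little.

We recommend the following before any tissue is taken.

1. Confirm that quartets are matched within two weeks of age and roughly two grams, with five to seven days of single housing already completed. Continue that housing.
2. Supply the missing territorial experience, which matters most. Each male visits each rival's home cage for 30 to 60 minutes under dim red light. A quartet needs twelve resident-intruder encounters, spread over about six days.
3. Total the time each opponent spends fleeing, avoiding, curled up or fending upright. With durations A and B, the first animal's score is A/(A+B). Relatively defensive males should end up lower. Raw durations predict less well, and neither attacks nor small weight differences are useful substitutes.
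4. Resume tube testing for at least a week, with two daily round robins in opposite running orders.
5. Plot Elo ratings, which give surprising results extra weight. Rate stability between successive round robins from zero, when every rank changes, to one, when all hold. Also tally consecutive repeats of each pair's result, up to four, returning to zero after a reversal. Both measures should exceed those from simulated coin tosses.
6. Sample only quartets whose order has held for four or more round robins. Inspect the subordinate separately, since a steady leader does not guarantee a steady last place.

The supporting evidence is from this strain in a single laboratory, and others report mixed results. He should therefore apply step 5 to his existing records too, to see how unsettled his own mice are.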